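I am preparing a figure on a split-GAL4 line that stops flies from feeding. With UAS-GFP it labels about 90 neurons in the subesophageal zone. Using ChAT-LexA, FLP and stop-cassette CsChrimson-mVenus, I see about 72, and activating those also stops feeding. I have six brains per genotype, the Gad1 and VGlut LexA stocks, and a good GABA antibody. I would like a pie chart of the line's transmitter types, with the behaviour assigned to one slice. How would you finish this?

Build the chart from measurements made inside the parent genotype. Your present counts cannot support "80% cholinergic" or "18 other cells", because the 72 were seen in different flies with a different reporter and may include many neurons outside your 90. Intersections can together reach almost twice the parent count. Evidence on how widely that happens is limited and the cause is unresolved, so there is no standard adjustment.

1. Start with the decisive experiment. Stain the parent GFP flies for GABA and calculate, per brain, the number of cells with both signals divided by all GFP cells. Use in situ hybridisation for the ChAT and VGlut slices, since those antibodies mark cell bodies poorly.
2. Set up the two missing intersections, and count all three alongside the parent with matched age, sex, staining and imaging. Finding that 72 is less than 90 does not show that one population sits inside the other.
3. Total the intersections. A surplus beyond counting error points to shared cells, outside cells or both. Even a total of 90 could combine missing cells with extra ones.
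4. Use your antibody on the Gad1 intersection to measure purity, and on the other two to test overlap. If exclusive classes still exceed the parent, outside labelling is likely. Scaling a count by purity does not place those cells in the parent.
5. Compare cell body positions, projections and reporter brightness among the genotypes. Include flies without FLP and flies missing one hemidriver to reveal leak.

If the figure is due before the first step is done, replace the pie with separate counts showing genotype, spread and sample size. Either way, attribute the feeding effect to "the ChAT-LexA intersection", and state that neurons outside the counted parent could contribute to it.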